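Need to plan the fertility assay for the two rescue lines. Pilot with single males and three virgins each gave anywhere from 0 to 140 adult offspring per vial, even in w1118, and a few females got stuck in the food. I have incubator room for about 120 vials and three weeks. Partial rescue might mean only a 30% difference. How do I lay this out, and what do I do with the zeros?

Keep single males, and run 120 vials together: 35 for each rescue line, 35 controls and 15 unrescued mutants, assuming the mutant is nearly sterile. If it is only subfertile, use 30 of each. Keep the zeros unless they meet an exclusion rule written beforehand.

1. On days 1 to 4, collect males and w1118 virgins, then age them until day 7. Two females per male means 240 virgins, plus spares. Check the holding vials for larvae.
2. On day 7, set up the crosses at 25 °C, with coded labels and randomized tray positions.
3. To prevent sticking, use room-temperature food with no condensation and a few grains of dry yeast. Leave vials on their sides until the flies wake.
4. Remove the parents on day 10, recording any dead or stuck flies.
5. On day 17 or 18, count pupae as a backup. Count adults through day 21, and add the remaining pupae to get total progeny. If you can run to day 24, count just adults, clearing the vials regularly.

Exclude a vial only for technical failure, such as bad food, an escaped or dead male, or loss of a female, and apply that rule whatever its count. Report exclusions by genotype, because male death could be a phenotype. A zero with healthy parents is data. Dissecting those females for stored sperm helps separate failed mating or transfer from later failure, so keep them until larvae appear.

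Make offspring per male, zeros included, your main result, plotting every vial with bootstrap confidence intervals for the differences. Also report the proportion of fertile males and the counts among them. Compare each rescue with both mutant and control.

With 30 usable vials per group, you have roughly 80% power to detect a 30% drop if the standard deviation is 40% of the control mean. At 60%, you would need about 65, so a nonsignificant difference from control would not demonstrate full rescue.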